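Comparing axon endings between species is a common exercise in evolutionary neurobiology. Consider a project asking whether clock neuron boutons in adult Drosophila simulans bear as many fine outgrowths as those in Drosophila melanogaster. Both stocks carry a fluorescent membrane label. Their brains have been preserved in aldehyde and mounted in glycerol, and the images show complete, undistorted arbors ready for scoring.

The aldehyde step is the critical detail. In melanogaster, it can strip s-LNv boutons of their many threadlike filopodia without distorting the arbor. Outgrowths should therefore be counted in unfixed brains, dissected individually into saline and imaged at once by native fluorescence. Standardise circadian time, temperature and label dosage, remembering that temperature and membrane labels may themselves reshape terminals. Losses in simulans could be different. Before relying on preserved specimens of either species, photograph the same endings before and after fixation and calculate the fraction of outgrowths retained.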